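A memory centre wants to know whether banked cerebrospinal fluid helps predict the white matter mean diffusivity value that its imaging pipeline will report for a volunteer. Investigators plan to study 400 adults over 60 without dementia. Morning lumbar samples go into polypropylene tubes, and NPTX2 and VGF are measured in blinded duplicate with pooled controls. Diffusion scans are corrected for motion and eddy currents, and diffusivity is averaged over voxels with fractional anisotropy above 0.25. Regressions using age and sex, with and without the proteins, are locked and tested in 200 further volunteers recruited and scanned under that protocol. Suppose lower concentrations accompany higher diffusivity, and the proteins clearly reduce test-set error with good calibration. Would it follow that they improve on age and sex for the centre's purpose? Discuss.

The quantity being predicted is the number this pipeline reports, so I start with what moves that number. Mean diffusivity reflects water mobility, which responds to tissue microstructure but also to free water and partial volume with cerebrospinal fluid. The anisotropy threshold adds a complication, since damaged voxels can fall below 0.25 and drop out of the average. The reported value could therefore understate injury or partly reflect atrophy. That would matter for a claim about axonal health, but the centre wants the pipeline's output, with those features included.

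I can ask the same of the proteins. Low NPTX2 and VGF might reflect synaptic loss, or they might reflect dilution and fluid turnover in people with larger ventricles. Both measurements could thus track anatomy without any direct link between synapses and white matter. Even so, a shared cause that persists in new volunteers is a legitimate source of predictive information.

What would I see if the proteins added nothing to age and sex? They might still correlate with diffusivity because both change with age, and they might improve the fit in the first 400 people by chance. They should not clearly reduce error when locked models are compared in 200 further volunteers. They could partly be capturing curvature in the age relationship, but that would still improve on the stated baseline.

A technical shortcut would be more troubling, such as assay batches lining up with scan quality. Blinded duplicates, pooled controls, standardised collection and motion correction make that unlikely, and nothing described suggests it. Performance could differ with another scanner or in dementia, but neither is part of the question.

On the supposed results, I am confident that it follows: the proteins improve on age and sex for predicting this pipeline's value in comparable volunteers. The remaining risk lies in stretching that finding into a claim about mechanism or clinical benefit. For the centre's stated purpose, I would go ahead as planned.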